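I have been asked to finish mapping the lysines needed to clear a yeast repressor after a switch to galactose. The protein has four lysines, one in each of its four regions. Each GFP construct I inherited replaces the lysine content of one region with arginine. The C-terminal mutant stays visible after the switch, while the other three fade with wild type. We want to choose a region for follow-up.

Can I set aside the three that faded? I would hesitate if they carried many substitutions in a folded domain, because the extra changes can cancel the effect of a stabilizing one. I would then have to retest likely sites individually and compare starting abundance.

Here, though, each region contains one lysine. Every construct is already a single mutant, with no second substitution to hide anything. None of those three changes is enough to stabilize the repressor alone. I will take the results as they stand and follow up the C-terminal lysine.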